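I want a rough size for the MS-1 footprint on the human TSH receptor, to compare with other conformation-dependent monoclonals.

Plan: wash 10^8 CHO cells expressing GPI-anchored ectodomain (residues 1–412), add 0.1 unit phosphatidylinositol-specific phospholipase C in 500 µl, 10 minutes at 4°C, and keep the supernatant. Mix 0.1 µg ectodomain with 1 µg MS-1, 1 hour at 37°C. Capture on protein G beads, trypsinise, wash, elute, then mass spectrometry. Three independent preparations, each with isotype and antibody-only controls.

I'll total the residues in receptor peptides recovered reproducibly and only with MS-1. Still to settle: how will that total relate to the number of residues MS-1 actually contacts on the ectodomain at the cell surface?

The total will probably exceed the number of contact residues, roughly two- to fivefold. It measures the sequence retained with the antibody, so I should report it as a protected region.

The main reason is that trypsin cuts only after lysine and arginine. A peptide held by two or three contacts brings all its other residues with it, and the bound antibody shields nearby cleavage sites, lengthening the fragments. Disulfide-linked neighbours can come along too. An antibody typically touches about 15–30 residues, but a discontinuous epitope spread over four to six peptides could give a total of roughly 60–100. Weakly held or glycosylated peptides may be missed, so the total is not a strict upper bound.

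Could release from the cell unfold or degrade the ectodomain, leaving me mapping something different from the surface protein? That would take proteolysis or a fold that depends on the membrane. The phospholipase cuts the lipid anchor and leaves the polypeptide intact, and ten minutes at 4°C on washed cells gives proteases little opportunity. The disulfide-stabilised domain should keep its fold, and capture by a conformation-dependent antibody selects molecules that retain the epitope. The released material is a reasonable stand-in.

For comparison, I will use monoclonals mapped by the same digestion method and show the peptide positions alongside the totals, since small differences may simply reflect the spacing of cleavage sites.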